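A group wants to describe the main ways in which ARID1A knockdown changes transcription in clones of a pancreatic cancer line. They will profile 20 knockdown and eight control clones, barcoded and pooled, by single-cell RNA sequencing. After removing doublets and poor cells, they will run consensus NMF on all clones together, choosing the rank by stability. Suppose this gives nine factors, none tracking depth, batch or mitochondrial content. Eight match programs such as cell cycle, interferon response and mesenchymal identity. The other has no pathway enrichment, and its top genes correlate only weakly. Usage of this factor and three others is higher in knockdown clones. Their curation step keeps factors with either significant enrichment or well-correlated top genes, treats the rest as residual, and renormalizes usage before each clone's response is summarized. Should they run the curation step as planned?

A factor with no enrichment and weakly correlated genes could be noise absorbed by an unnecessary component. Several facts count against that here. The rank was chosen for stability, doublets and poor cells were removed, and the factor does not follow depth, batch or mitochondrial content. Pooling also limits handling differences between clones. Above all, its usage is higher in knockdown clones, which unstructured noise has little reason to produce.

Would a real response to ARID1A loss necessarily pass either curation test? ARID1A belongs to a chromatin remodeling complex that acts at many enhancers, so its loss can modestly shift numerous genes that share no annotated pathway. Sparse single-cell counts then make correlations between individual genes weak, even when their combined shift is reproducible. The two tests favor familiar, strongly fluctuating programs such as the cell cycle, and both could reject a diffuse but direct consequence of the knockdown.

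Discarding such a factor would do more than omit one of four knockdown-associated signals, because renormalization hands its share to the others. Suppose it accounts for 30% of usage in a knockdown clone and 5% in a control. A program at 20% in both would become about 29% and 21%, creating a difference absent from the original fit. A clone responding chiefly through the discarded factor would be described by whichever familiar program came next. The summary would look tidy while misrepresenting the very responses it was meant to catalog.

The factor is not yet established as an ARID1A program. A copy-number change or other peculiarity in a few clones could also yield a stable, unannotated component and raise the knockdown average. The barcodes will show whether only a few clones are responsible. Yet even recurrence in most clones would not show that their cells are doing the same thing. Sparse counts are only one explanation for weak gene correlations. Impaired chromatin regulation might also release different genes in different cells, and NMF, having few components available, could collect those scattered events into one. High usage would then mark cells that are unlike each other.

A common program should make its strongest users resemble one another, while a variability factor should leave them dissimilar and be most used in the most internally diverse clones. The group should therefore suspend curation, keep all nine factors, and measure both pairwise similarity among high-usage cells and the correlation between clone usage and distance of cells from their clone's centroid. Each needs a reference, obtained by shuffling every gene across cells and refitting at the same rank. The associations should survive depth matching and hold broadly within the knockdown arm.

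If both measures stand out in the predicted directions, the description should include greater cell-to-cell variability after knockdown, a finding that the planned filter would have erased.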